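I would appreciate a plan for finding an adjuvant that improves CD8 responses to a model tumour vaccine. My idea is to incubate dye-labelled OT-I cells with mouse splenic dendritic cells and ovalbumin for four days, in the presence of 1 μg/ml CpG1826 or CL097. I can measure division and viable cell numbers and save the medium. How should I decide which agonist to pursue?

Most people would keep whichever agonist gives more division than antigen alone. With GM-CSF marrow dendritic cells and OT-II CD4 cells, that approach fails: both agonists suppress proliferation, although CpG enhances expansion in mice. The effect is not established for CD8 cells or splenic dendritic cells, so build in a check.

Prepare antigen-only and agonist wells in solvent, in 40 μM L-NMMA (a nitric oxide synthase inhibitor), in 10 μM indomethacin (a cyclooxygenase inhibitor) and in both. Make comparisons within a treatment, as the drugs can raise the baseline. Measure nitrite and prostaglandin E2 in the saved medium.

Is rescue guaranteed? No. The two drugs together work best in day-four OT-II cultures, but your cells may differ. Even there, it is unresolved whether both pathways need inhibiting or the L-NMMA dose falls short.

If the solvent wells show no suppression, leave the drugs out. If they do, present treated and untreated results side by side, whether or not anything rescues. In either case, pick your adjuvant by OT-I expansion in vaccinated mice.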